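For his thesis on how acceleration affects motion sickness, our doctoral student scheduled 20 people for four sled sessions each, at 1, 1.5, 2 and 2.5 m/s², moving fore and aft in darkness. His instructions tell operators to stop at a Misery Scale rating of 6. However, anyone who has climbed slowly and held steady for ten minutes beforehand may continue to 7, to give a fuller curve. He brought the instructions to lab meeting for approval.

The exception for slow responders should go. A long plateau can end in abrupt escalation, and a rider may reach vomiting without ever reporting 7. Fitting MISC = a·t^b to ratings over time t will flag acceleration when b exceeds 1, but a smaller exponent does not clear anyone to continue.

Even a strict stop at 6 leaves no reliable time to react. Most riders will get there within an hour, including about two thirds at his gentlest setting. Over four sessions, he should anticipate that around one person in four will retch or vomit within half a minute of doing so. For his group, that means 20 × 0.25, or about five people. This is a loose estimate, drawn mainly from susceptible young men, and ten is plausible.

He therefore has a choice. He can disclose vomiting as an expected event and equip the sled for it, or stop once ratings reach 5, or 4 if prevention comes first. Those earlier limits are unverified. Whichever he chooses, he should require instant reports of worsening, record beyond the stop, and tally pilot cases by rider and by session.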